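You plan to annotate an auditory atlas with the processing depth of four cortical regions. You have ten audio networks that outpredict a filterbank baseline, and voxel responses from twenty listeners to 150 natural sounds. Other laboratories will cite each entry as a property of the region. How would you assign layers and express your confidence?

Model answer. The entries require choosing among defensible analyses, and error bars computed inside one analysis omit the uncertainty of that choice. Tests for weak gene flow show this: small sets of species can agree on a verdict that the full set overturns.

Here the choice is the metric. Regression reweights units, whereas representational similarity analysis takes them as they come. Bootstrapping either alone would make the atlas too confident, because layers that replicate across listeners can change substantially between metrics.

I would use both, convert best layers to relative depth, and compare between-metric agreement with each metric's split-half reliability. I would list a single layer only where they coincide, label other assignments by metric, and rest the atlas on the regional ordering that both support.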